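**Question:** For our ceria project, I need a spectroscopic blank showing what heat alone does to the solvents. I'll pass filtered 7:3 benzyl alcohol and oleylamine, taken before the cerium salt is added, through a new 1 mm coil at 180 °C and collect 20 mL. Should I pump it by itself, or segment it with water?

**Best answer:** A single stream in a hot, thin tube is a troublesome arrangement when it generates particles, since they can gather into a plug. The full ceria mixture does clog that way. It is therefore run with water that is free to boil, and the steam seems to keep the droplets moving.

A plug needs solid to build it, though, and your liquid has no cerium from which to make oxide. It is filtered, too, and the coil has no old deposits, so steam would have nothing to clear. Pump the solvent mixture by itself, cool it before the outlet, and collect your 20 mL in the hood as you normally would.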